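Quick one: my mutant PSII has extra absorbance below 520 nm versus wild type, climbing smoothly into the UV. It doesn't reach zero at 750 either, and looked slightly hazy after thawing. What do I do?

That is almost certainly light scattering from aggregated PSII, given the haze, the smooth rise and the signal at 750 nm, where PSII barely absorbs. Clear the sample and remeasure before reading anything into the difference.

1. Spin it at 16,000 to 20,000 g for 10 minutes at 4 °C and take the supernatant without disturbing the pellet. Treat the wild type identically. This assumes solubilized complexes, as membrane fragments will simply pellet.
2. Rescan from 350 to 800 nm against the same buffer, with the red peak at an absorbance of 0.5 to 0.8. If the 750 nm reading falls to within a few thousandths of zero and the blue excess disappears, you're done. Remeasure the chlorophyll concentration, since you will have lost some.
3. If it stays hazy or you get a large green pellet, check that the buffer contains about 0.03% dodecyl maltoside, or your usual detergent. Try bringing an aliquot to 0.1% for 10 minutes on ice, then spin again. Avoid going much higher or sonicating, as either can damage PSII.
4. If that fails, use gel filtration or a sucrose gradient, or make a fresh preparation and measure it before freezing. For membranes, use an integrating sphere or put the cuvette as close to the detector as possible.

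Simply zeroing at 750 nm won't fix it, because scattering grows toward the blue. Subtracting a fitted power law baseline is acceptable for a rough comparison, but I wouldn't trust small differences afterwards. If distinct bands remain at 450 to 500 nm once the sample is clear, compare 80% acetone extracts for a real change in carotenoid content.

For the next batch, include 10 to 25% glycerol, flash freeze single use aliquots and store them at −80 °C. If only the mutant keeps clouding, it may be less stable, so check its dimer content on a native gel and its oxygen evolution.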